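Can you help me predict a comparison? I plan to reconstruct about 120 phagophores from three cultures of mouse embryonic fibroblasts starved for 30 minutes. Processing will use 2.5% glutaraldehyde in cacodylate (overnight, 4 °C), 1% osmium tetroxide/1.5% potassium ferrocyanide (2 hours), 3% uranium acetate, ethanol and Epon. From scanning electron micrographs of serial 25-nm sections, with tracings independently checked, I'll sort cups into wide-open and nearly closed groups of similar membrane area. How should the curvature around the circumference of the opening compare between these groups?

The detail that stands out is the chemical fixation, since glutaraldehyde acts slowly enough for membranes to shift, and dehydration causes some shrinkage. Could that create the difference you want to measure? These steps mainly alter the gap between the two membranes and add local wrinkles, on a rough scale of nanometres to tens of nanometres. Your comparison concerns openings that differ by hundreds of nanometres, and both groups receive the same processing. Modest shrinkage would raise both curvatures a little without changing their order.

You should therefore expect higher circumferential curvature in the nearly closed cups. For a roughly circular opening, this curvature is the reciprocal of its radius, and at similar membrane area a nearly closed cup has the smaller opening. As an illustration, an opening of radius 400 nm gives 2.5 µm⁻¹, whereas one of 100 nm gives 10 µm⁻¹. Your 25-nm sections can readily resolve that difference. The nearly closed group will have a shorter rim that runs around a tighter circle.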